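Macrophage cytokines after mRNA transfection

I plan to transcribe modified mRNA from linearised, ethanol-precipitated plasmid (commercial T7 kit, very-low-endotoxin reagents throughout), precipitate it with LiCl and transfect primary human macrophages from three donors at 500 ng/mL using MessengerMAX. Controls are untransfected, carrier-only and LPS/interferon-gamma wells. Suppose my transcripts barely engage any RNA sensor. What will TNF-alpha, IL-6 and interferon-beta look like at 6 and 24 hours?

If the RNA is barely sensed, I need to ask what else in these wells could induce cytokines. Endotoxin comes to mind because the template comes from bacteria, ethanol precipitation does not reliably remove it, and carrier-only wells would miss it. Macrophages can respond to roughly tens of picograms of LPS per millilitre, so at 500 ng/mL I would need roughly tens of picograms per microgram of RNA. With very-low-endotoxin reagents, a template that yields many times its mass in RNA, and a further precipitation, that seems unlikely.

I also wonder about double-stranded T7 by-products and uncapped triphosphate ends, since LiCl removes neither. But these act through RNA sensors such as RIG-I, MDA5 and TLR3. If the supposition covers the transcripts as actually prepared, their contribution is already small. Modified nucleotides alone would not guarantee that, so these are what I would check first if interferon-beta unexpectedly rose.

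That leaves MessengerMAX. Cationic lipids can stress macrophages, but at an ordinary dose for this much RNA I would expect at most a small cytokine rise, which the carrier-only wells should approximate.

So I expect TNF-alpha, IL-6 and interferon-beta to sit at or near carrier-only and untransfected levels at both 6 and 24 hours, with interferon-beta often below detection and some donor variation in basal TNF-alpha and IL-6. I would not expect a delayed surge. The LPS/interferon-gamma wells should show high TNF-alpha by 6 hours, levelling off or falling by 24, and IL-6 that is already raised at 6 hours and stays high or climbs further. Their interferon-beta should be more modest and clearest at the early time point.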